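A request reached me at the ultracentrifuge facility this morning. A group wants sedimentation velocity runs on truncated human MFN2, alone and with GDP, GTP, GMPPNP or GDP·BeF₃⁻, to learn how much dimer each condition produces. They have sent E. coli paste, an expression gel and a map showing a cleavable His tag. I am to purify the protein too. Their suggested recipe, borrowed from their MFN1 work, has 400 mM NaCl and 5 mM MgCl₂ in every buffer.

The centrifuge cannot tell me when a dimer formed. With that recipe, MFN2 would keep its bacterial nucleotide and sediment mostly as dimer even in my untreated cell. It loses GDP much more slowly than MFN1 and remains paired after hydrolysis, so the differences they care about would be buried.

What matters most, then, is high salt with no magnesium until the last column. I cannot say which change does more, so I will make both. Everything stays at 4 °C and pH 7.5, with 2.5 mM β-mercaptoethanol before gel filtration.

First I will lyse the paste in 50 mM HEPES with 1 M NaCl, 30 mM imidazole, 1 mM PMSF and 1 µM DNase I. My Ni-NTA wash will be 20 mM HEPES, 1 M NaCl and 30 mM imidazole, and taking imidazole to 300 mM will elute the protein. Protease goes in for overnight dialysis against 20 mM HEPES and 800 mM NaCl. Next morning I will remove the protease, reload the nickel column in dialysis buffer and recover MFN2 with the wash. Only then do I gel-filter into 20 mM HEPES, 150 mM KCl, 5 mM MgCl₂ and 1 mM DTT.

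I need two checks before booking the rotor. SEC-MALS should show roughly 50 kDa. Since a monomer might still contain GDP, I will also denature a little and examine the released material by ion-pair reversed-phase HPLC at 254 nm. If nucleotide shows up, I can extend the salty wash and dialysis, though that remedy is unproven and I would have to recheck.

Each sample will get 50 µM protein and, apart from the control, 500 µM ligand for two hours at room temperature. Nucleotide absorbs in the ultraviolet, so I will use interference optics with matched references. I expect the faster dimer boundary with GTP and GDP·BeF₃⁻, and monomer in the other cells.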